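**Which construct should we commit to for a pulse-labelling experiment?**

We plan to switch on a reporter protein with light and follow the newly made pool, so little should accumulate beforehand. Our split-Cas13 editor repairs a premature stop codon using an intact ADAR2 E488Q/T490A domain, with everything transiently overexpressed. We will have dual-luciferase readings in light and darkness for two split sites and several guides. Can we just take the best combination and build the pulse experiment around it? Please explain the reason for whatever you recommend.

Add a control before committing: the deaminase-bearing half plus reporter, with no guide. Every combination in your panel contains the same enzyme, so they could all share a background that your ranking cannot explain.

The reason is that light controls recruitment while the deaminase remains active. Transiently overexpressed E488Q/T490A restores some stop-codon reporter signal without a guide. It does so on a single Cas13 half and on an unrelated RNA-binding protein, so neither reassembly nor Cas13 is required. That much is established, from one reporter under transient overexpression. How much of a complete editor's leak it causes is not established. The targeting guide and split site affect background too.

Run the reporter alone, the guide-free half, and the complete editor in darkness and light. Give both the half and the complete editor targeting and non-targeting guides. Keep deaminase expression comparable, normalize to a second luciferase on the reporter plasmid, and verify editing by sequencing RT-PCR products. Measure your pulse against the complete editor in darkness, since a reporter-only baseline would count protein made through leak as light-induced.

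If the guide-free half comes close to the dark signal, compare deaminase variants in both light and darkness. Expect a quieter variant to give a weaker pulse as well, with no guarantee of better contrast. You could also try lowering deaminase expression, but that is not a proven fix.

If the leak requires the targeting guide, look at the half with that guide. Leak that persists points to the guide. Leak that disappears points to reassembly, and your split-site comparison becomes the useful one.

Light still raises editing above background, so you may be able to tolerate some starting protein. If you cannot, and the no-guide control reproduces most of the leak, work on the deaminase first. Commit only to a construct that still gives a pulse large enough to follow.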